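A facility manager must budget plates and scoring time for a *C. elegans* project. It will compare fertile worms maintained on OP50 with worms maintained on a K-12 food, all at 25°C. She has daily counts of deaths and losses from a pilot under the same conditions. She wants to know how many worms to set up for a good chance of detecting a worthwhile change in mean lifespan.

Sample size depends on how signal and noise accumulate. Each day, d deaths fall among n₁ + n₂ = n worms. If food is irrelevant, group 1's death count O is hypergeometric, with mean E = dn₁/n and variance V = dn₁n₂(n−d)/[n²(n−1)]. Weighting and adding the days gives

Z = Σw(O−E)/√(Σw²V).

Power is greatest when w roughly follows the log mortality ratio. Logrank's w = 1 therefore suits a constant ratio. At 25°C, however, diet acts mostly before about day 10, so later days contribute noise or opposing signal. A declining weight, pooled survival, fits better and yields the generalized Wilcoxon test. A standard calculator assuming one hazard ratio can badly misjudge the numbers needed.

Because evidence for this timing is limited, first plot the pilot's log daily mortality. If the gap is early, prespecify Wilcoxon. Simulate cohorts with that timing, the worthwhile mean difference and realistic losses. Test each using R's `survdiff` with `rho = 1`, increasing numbers until the desired power is reached.

Plan to report logrank too, and to bound the effect using the confidence interval for the Kaplan-Meier mean difference.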